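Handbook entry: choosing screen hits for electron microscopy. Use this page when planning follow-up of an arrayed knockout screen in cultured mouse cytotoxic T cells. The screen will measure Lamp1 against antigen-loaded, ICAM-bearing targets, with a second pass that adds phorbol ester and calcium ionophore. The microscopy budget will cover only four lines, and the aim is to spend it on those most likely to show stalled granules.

Low Lamp1 in both passes can come from failed contact as well as stalled granules. PMA/A23187 drives CD69 well in these cells but gives little release, and the large response needs antigen and LFA-1. A shortlist built on failed rescue can therefore include adhesion genes.

1. Run controls and hits with medium, drugs, targets and both, each with anti-LFA-1 or isotype, and read Lamp1 and CD69. Drug responses are inconsistent across labs, so ours needs measuring.
2. If drugs alone nearly saturate control Lamp1, shortlist the hits that stay low in those wells, since no target is involved.
3. If targets add much more, measure binding. Mix differently labelled cells 1:1, spin at 100 × g, incubate for 90 minutes at 37 °C and resuspend in 2% paraformaldehyde. Divide double positives by all T cell events, with blockade as the reference.
4. Do not waive this for good CD69 or normal centrosome polarisation, because talin-deficient cells largely retain both.
5. Send poor binders for adhesion work, although they could also have granule faults. Choose the four microscopy lines from the normal binders, after checking their local TCR signalling.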